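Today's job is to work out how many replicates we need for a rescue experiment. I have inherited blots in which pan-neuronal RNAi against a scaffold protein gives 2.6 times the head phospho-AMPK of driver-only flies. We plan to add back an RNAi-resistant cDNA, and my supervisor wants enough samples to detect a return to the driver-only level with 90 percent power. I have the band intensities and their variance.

I should run a pilot against a driven non-targeting hairpin before calculating any sample size. Rescue can reverse only the portion caused by scaffold loss, and merely expressing a neuronal hairpin can multiply head phospho-AMPK by about two or three. Undriven flies or another scaffold hairpin would not separate those portions.

I will raise the knockdown alongside a matched, driven GFP hairpin, two unrelated driven hairpins and the parental controls, then blot them together. The effect available for rescue is the normalized knockdown signal divided by the GFP-hairpin signal.

Suppose the GFP hairpin gave 2.0 times driver-only. My effect would be 2.6/2.0, or 1.3-fold. Sample size scales approximately with the inverse square of the log fold change, so I would need roughly thirteen times the naive estimate. Support for the artifact's size is limited, so the pilot must supply the real figure.

If the knockdown sits among the control hairpins, I have no established effect to plan around. Otherwise, I will power for a return to the GFP-hairpin level, keeping the hairpin expressed and UAS copy number equal.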